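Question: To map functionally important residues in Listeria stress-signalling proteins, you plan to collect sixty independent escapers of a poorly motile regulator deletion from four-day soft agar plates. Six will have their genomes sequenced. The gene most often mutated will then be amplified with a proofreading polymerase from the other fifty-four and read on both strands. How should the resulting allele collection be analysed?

Model answer: False substitutions from PCR or base calling should be negligible, given the proofreading enzyme and the two reads. However, the whole analysis rests on a target chosen by frequency, under conditions in which even cells without the defect compete. Such conditions can drive parallel evolution unrelated to the defect. Further sampling then makes the parallelism more significant without making it more relevant.

The moving colony edge favours quick spreaders as well as cells with corrected signalling. The six genomes could therefore nominate a flagellar gene, and the other isolates could supply a handsome cluster of missense alleles. You would label those residues as important for stress signalling, while never reading the signalling genes in fifty-four strains.

Before mapping anything, establish whether the target is specific to the mutant. Soft agar can select mutations in motile wild type within days, so even a gene altered in every escaper may represent adaptation to the assay. There is modest evidence of this for fliM.

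Carry independent wild-type colonies through the same four days and the same edge picking. Sequence at least two of these isolates and both parents alongside the six escapers. Two controls have a one-in-four chance of missing a gene mutated in half of wild-type lineages, so also run the inexpensive single-gene PCR on more wild-type edges. Classify genes hit in both backgrounds as probable adaptations. Then group the mutant-specific changes by pathway, sequence that pathway's genes in the remaining escapers, and build the residue map from those alleles.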